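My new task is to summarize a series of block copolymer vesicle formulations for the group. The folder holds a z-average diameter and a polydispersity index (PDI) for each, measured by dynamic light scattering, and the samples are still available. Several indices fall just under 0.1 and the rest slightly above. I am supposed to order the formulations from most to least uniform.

Sorting that column will not settle it. The signal favors large scatterers, so a broad mixture containing small spheres can score below 0.1, while uniform vesicles with a trace of aggregate score higher. Taking √PDI carries the same problem into the width.

I need transmission electron micrographs of each formulation to see which shapes are present. Then I will fit small-angle X-ray curves to a vesicle model and sort by the radius standard deviation over the mean radius. Until I have both, I will leave the series unranked and call nothing narrow.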